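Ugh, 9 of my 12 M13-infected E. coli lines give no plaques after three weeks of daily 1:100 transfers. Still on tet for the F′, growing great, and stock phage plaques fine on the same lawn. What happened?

Most likely, the phage was gradually lost because transfers alone supply no fresh susceptible hosts. In established infections, M13 copy number and output fall and phage-free daughters arise. This can happen even where infection helps growth, and the culture still looks great. Your stock control clears the lawn.

There are three likely routes:

- Reinfection failed to keep up with curing, my best bet. Pili are scarce in stationary phase and at low temperatures, so use 37 °C, moderate shaking and shorter cycles.
- The hosts became resistant. Tet keeps the F′ marker but doesn't select for working pili, so tra mutants survive it, as can tolQRA entry mutants. Passaging phage onto fresh hosts avoids this.
- The phage persists but barely plaques, because low producers or defective deletion variants took over. Restarting from an earlier sample at low multiplicity helps here.

Freeze all twelve lines now. Then run M13 PCR on washed cells and about eight restreaked colonies each from a few negative lines, and spot stock phage on lawns of those colonies, with the ancestor as a control. PCR-negative, resistant colonies mean host takeover, while PCR-negative, sensitive ones mean curing. PCR-positive colonies still carry phage DNA, and can look resistant simply because resident M13 blocks superinfection. Titer the three positive lines too, since they may be declining.

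If the host must evolve too, restart with about 1% uninfected ancestor added at every transfer to sustain new infections. Grow it overnight from frozen stock, dilute it 1:100, and add the same volume as your transferred culture. This adds gene flow and horizontal transmission, so supplement uninfected controls too. Alternatively, use an M13 carrying kanamycin resistance and select for it, accepting that this enforces carriage but can still favor low output. If you're testing vertical transmission of unmarked phage, skip the supplement, run extra lines and expect losses.

If you only care about phage evolution, restart by spinning and filtering each day's culture, then adding about 10^6 PFU to 10^8 fresh log-phase ancestral cells.

Either way, spot-titer twice a week and freeze weekly, so a crash only costs you a few days. Check any old supernatants in the fridge, because M13 keeps well and they may let you resume partway through.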